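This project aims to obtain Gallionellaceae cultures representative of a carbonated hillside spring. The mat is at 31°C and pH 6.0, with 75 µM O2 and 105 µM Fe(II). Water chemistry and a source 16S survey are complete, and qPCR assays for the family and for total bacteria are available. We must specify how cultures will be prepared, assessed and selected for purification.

The primary design criterion will be agreement with field chemistry where cells accumulate. Semisolid overlays provide too little oxygen and iron for this site, and liquid above flat FeS lets oxide-laden cells settle into near anoxia.

Each tube will therefore contain a 2 mL base of 0.5% agarose, partly covered by 0.7 mL of FeS plug mixture (1:1 suspension and medium, 1.3% agarose) set at 45°. The uncovered base will form a shelf beneath 4 mL of liquid and an air headspace. The nutrient-supplemented medium will reproduce the spring's major ions, pH and alkalinity.

We will first measure shelf O2 by microelectrode and Fe(II) colorimetrically in blanks over two weeks. Departures from field values will prompt changes to plug size or liquid depth.

Cultures from 10^-4 to 10^-6 dilutions will grow unlit at 31°C for 14 days. Shelf precipitates will be ranked by Gallionellaceae copies divided by total bacterial 16S copies, which is not a cell fraction. The best will undergo three or four dilution series to 10^-7 and purity checks. Because this design has limited testing and can miss dominant lineages, isolates will be compared with the source survey.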